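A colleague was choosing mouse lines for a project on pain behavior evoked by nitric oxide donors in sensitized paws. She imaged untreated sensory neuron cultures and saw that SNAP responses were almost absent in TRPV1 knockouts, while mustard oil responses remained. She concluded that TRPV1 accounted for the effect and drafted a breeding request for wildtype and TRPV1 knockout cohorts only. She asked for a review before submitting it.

Keep TRPA1 knockouts and double knockouts in the request, and run a short imaging pilot before fixing cohort sizes. Unsensitized neurons lacking TRPV1 can lose their TRPA1 response to SNAP as well, a deficit that concentrated mustard oil can miss. Sensitization can bring part of that response back. In sensitized animals, a clear reduction in pain behavior may therefore require deleting both channels.

For the pilot, give wildtype cultures 1 µM BCTC or 100 µM AP-18 from three minutes before SNAP. Score the size and frequency of fast and slow responses separately. A slow component that resists BCTC but yields to AP-18 points to TRPA1.

Most relevant to her project, expose TRPV1 knockout cultures to 100 µM forskolin with 50 µM m-3M3FBS for ten minutes, alongside untreated sister cultures. If slow responses return, while similarly treated double knockouts respond to ATP but barely to SNAP, she needs all four lines.

Her own check matters because this interaction is not well established and laboratories disagree. It cannot be assumed for other agonists, as plenty of TRPV1 knockout neurons respond to lidocaine or hemin.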